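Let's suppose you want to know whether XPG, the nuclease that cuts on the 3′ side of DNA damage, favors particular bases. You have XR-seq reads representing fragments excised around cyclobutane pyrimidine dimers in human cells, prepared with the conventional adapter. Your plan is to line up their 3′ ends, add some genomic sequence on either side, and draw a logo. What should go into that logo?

A logo drawn from every read could credit XPG with a preference that belongs to your adapter. In these libraries, the three genomic bases following short reads match the start of the 3′ adapter far more often than chance.

So go to the reference, take the three bases after each read's end on that read's strand, and discard the read if they match. Do it at every length, and do it to your background sites, since you are removing chance matches as well.

Why does this happen, you ask? Probably the PCR primer misprimes on those bases within the insert, and they then get trimmed as adapter. The protocol's polymerase, KAPA HiFi, can amplify a synthetic template that ends in those bases and lacks the 3′ adapter. Overzealous trimming software could leave the same mark, however. You needn't choose between the explanations, because you discard the same reads either way.

Expect a leftover excess of the adapter's first two bases, and treat it skeptically. Filter on three, and then draw your logo.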